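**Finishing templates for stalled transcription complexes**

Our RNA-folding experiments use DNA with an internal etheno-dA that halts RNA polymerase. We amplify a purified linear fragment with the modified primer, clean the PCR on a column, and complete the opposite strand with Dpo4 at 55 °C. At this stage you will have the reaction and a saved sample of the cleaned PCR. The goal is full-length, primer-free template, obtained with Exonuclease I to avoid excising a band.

The usual shortcut is to pipette exonuclease into the finished reaction, but this leaves Dpo4 working during digestion. At 37 °C, spare primers can pair weakly and be extended into dimers, which a single-strand-specific nuclease cannot remove. Step 2 matters most because it prevents that extension.

1. Examine the saved PCR sample by denaturing PAGE with SYBR Gold, ideally before fill-in ends. Primers can survive the first column.
2. **If you see primers or have no gel, column-purify as soon as the 55 °C incubation finishes.** This removes polymerases and dNTPs. Brief heating is no substitute, as Dpo4 is thermostable. Go directly to step 4 only if primers were undetectable.
3. Bring the eluate to 1X ThermoPol buffer, because the exonuclease needs magnesium.
4. Reserve an aliquot for comparison. Add 0.5 µl of Thermolabile Exonuclease I per 100 µl of cooled sample, and hold at 37 °C for 4 minutes to degrade the primers.
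5. Move the tube to ice while the block climbs to 80 °C, so that it avoids a slow warm-up. Heat for 1 minute to inactivate the exonuclease.
6. Purify on a column with two washes to clear enzyme and digestion products. Elute in 10 mM Tris-HCl, pH 8.0.
7. Run the reserved aliquot beside the final DNA on native and denaturing gels. Expect full-length template alone in the final lane. A new band between primer and template suggests dimers, so gel-purify or remake the batch with step 2. Further digestion is unlikely to rescue it.

Always do the last check, because this precaution comes from one laboratory's qualitative observations. No safe primer concentration is known, and the risk probably varies with primer amount and complementarity. If you amplify from a plasmid instead, use gel extraction, since Exonuclease I leaves plasmid intact.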